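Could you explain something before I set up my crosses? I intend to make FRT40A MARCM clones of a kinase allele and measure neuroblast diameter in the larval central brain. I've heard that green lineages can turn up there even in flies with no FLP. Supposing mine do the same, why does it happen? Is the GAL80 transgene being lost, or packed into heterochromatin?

In most of those lineages the transgene is still present and intact, and the neuroblast has stopped expressing it. GAL4 then drives GFP, and nearly all such neuroblasts stay green through later divisions and make green daughters. Why expression stops is unsettled. A heritable chromatin state would fit, but it remains a hypothesis.

You can plan without the mechanism, because the consequence is clear: some green neuroblasts may still carry a good kinase allele and pull your mean diameter toward normal.

Begin with a single GAL4 and two tub-GAL80 insertions, both on 2L distal to FRT40A. Some background may survive that, so tally central brain clones in roughly 20 unshocked and 20 shocked lobes, using siblings matched for age, diet and rearing temperature. If the unshocked ones often have clones, add shocked larvae without FLP, because leaky FLP can also produce real recombinants.

Then stain for the kinase. If it might persist in mutant cells, first try a GAL4-independent marker distal to the FRT on the GAL80 arm, and score its loss. Report a normal diameter as mutant only after confirming that clone's genotype.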